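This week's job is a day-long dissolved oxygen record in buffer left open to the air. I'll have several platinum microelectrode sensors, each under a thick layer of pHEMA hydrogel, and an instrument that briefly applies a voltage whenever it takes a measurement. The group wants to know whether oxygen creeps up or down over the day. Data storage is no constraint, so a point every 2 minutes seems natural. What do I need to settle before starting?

First I must change the interval to an hour. Each measurement is a pulse, and pulsing these sensors every 2 minutes in air-saturated buffer makes their signal grow by about two thirds in a day. I would have been watching for a decline from depletion or fouling, and so would have believed a rise. Hourly reading cuts the drift about twentyfold.

Will I miss the extra points? Hardly, since the sensors take over half an hour to respond fully and my question concerns a whole day.

They need at least a day's soak in phosphate-buffered saline (PBS), so that starts today. For each measurement I'll apply −0.5 V against Ag/AgCl for 20 seconds and average the last 5 seconds. The current is negative, so I must remember that a downward slope means a growing signal.

I'll also compare readings in air-saturated PBS before and after, which gives me the net change in sensitivity. The run itself goes into the instrument as 25 readings, one at the start and one each hour.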